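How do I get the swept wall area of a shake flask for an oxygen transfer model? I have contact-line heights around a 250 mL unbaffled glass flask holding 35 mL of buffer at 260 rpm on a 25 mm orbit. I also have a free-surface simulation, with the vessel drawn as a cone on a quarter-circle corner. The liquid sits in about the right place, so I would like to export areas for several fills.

Most people would integrate the wall area below the simulated crest straight away, but your drawing may make that too small. A quarter circle meets the cone at a kink. Although the wall shifts by under a millimetre, crest and tail can drop by up to about 15 mm.

First continue the arc through 90° + α, joining at height r(1 + sin α) and radius R − r(1 − cos α), for corner radius r, maximum inner radius R and cone angle α from vertical. The error's size across fills is uncertain, so rerun and check your measured heights before integrating.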